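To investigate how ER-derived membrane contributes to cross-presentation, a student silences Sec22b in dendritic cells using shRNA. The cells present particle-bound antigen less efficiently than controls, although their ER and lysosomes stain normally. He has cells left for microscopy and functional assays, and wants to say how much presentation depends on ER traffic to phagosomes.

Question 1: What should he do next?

He should quantify insulin-regulated aminopeptidase (IRAP) and syntaxin 6 against residual Sec22b in individual cells. This means co-staining, recording unsaturated confocal stacks of ten or more planes under the same settings as controls, and plotting mean intensities. Strong positive correlations, with both markers faint in well-silenced cells, point to storage endosome depletion.

Question 2: Why were his original stains insufficient?

Storage endosomes can be nearly absent while ER and lysosome markers remain unchanged. Without IRAP, phagosomes mature sooner and cross-presentation suffers despite continued ER delivery. Assigning the entire defect to ER traffic could therefore exaggerate its role by an unknown margin.

Question 3: How should he act on the answer?

If both markers are preserved, this alternative is improbable. If they are depleted, he should assay isolated phagosomes for maturation using LAMP1, Rab7 and remaining antigen, and for ER delivery using calnexin. Depletion alone does not prove causation. Because support comes from a single hairpin that may act off target, he should also verify the phenotype by rescue or knockout.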